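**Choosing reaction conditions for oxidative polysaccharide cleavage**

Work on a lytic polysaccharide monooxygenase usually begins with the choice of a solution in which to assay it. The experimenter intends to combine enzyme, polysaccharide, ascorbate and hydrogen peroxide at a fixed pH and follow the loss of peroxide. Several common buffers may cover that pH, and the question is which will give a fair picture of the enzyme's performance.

Initial rates cannot settle this choice, because one copper reduction supports several cleavages and damage takes time to show. At pH 7.0, phosphate slows reduction of fungal NcAA9C about tenfold relative to MOPS and hastens its inactivation on xyloglucan, while leaving the initial rate unchanged. Bacterial SmAA10A is little affected. Compare buffers at matched pH on three readouts: reduction by anaerobic stopped-flow fluorescence, initial peroxide consumption and the full progress curve. Run assays in MOPS by default, and reserve phosphate for enzymes that perform comparably in it on all three.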